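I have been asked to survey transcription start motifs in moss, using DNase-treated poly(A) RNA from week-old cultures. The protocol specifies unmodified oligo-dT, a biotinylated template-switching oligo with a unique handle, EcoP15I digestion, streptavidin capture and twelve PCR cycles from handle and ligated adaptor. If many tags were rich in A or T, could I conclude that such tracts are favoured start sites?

Genomic DNA is the obvious suspect, but the DNase treatment addresses that.

What bothers me is that a reagent could become part of the product. Reactive steps can join things that were never meant to be joined, and the results look like natural variety. Histones precipitated with acetone from basic buffer gain peaks resembling real variants, probably because acetone derivatives attach to them.

My reagent is the T-rich primer. Reverse transcriptase may copy to its free 5′ end and switch there, adding biotin and handle. That mechanism is untested, but primer-containing byproducts do occur, and they could inflate the very motif that I would be reporting. So I could not draw that conclusion.

I will order 5′ biotin-TEG on the oligo-dT as well as the switching oligo, and keep it on both primers during the three second-strand PCR cycles. Captured poly(A) ends lack the handle, so they should not amplify exponentially. Suppression rests on one qualitative report, so I will count pilot reads containing primer sequence, in both orientations, before filtering anything or searching for motifs.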